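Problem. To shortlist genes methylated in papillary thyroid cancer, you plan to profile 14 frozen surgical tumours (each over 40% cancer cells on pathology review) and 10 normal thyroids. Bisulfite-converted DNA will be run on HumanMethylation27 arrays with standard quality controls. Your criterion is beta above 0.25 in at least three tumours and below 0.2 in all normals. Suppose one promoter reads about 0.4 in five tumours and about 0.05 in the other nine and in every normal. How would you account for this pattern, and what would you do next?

Beta approximates the fraction of DNA copies methylated at a site. A reading of 0.05 is essentially background, while 0.4 means that a substantial share of copies is methylated. Surgical tumours mix cancer cells with other cells, so an intermediate value is expected. Roughly, it fits methylation of both alleles in a sample with 40% cancer cells, or of one allele in a sample with 80%.

Could blood cells be supplying the methylated copies? Even if leukocytes were fully methylated here, they would have to contribute over a third of the DNA in five tumours and almost none in the other nine or in any normal gland. Trapped blood contributes far too little, since red cells have no nuclei. It would take a dense immune infiltrate, conspicuous on pathology review, and ordinary variation in infiltration would give a spread of values instead of two distinct groups. Most promoter CpG islands are also unmethylated in leukocytes. Blood cells are therefore an unlikely explanation.

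The pattern is best explained by cancer-associated promoter hypermethylation in a subset of tumours, 5 of 14 or about 36%, with the signal diluted by unmethylated DNA. The gene meets both parts of your criterion. Shortlist it, confirm methylation across neighbouring CpGs by bisulfite sequencing or pyrosequencing, and then test its frequency and association with reduced expression in a larger tumour series.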